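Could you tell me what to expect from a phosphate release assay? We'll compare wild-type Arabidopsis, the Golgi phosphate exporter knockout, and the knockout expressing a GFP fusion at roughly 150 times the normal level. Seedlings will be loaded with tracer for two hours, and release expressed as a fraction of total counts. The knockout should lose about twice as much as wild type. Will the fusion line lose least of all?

Unequal tracer uptake is the usual worry, but expressing release as a fraction of total counts allows for that. I'm more concerned by the assumption that much more protein means more of its normal action. Whatever keeps a protein in check can be outrun. A fluorescent reporter built to be destroyed unless an RNA protects it, for instance, glows without that RNA when made too fast, probably because destruction falls behind.

In your line, the restraint at risk is confinement to the Golgi. At such levels some of this exporter reaches the plasma membrane, and probably lets phosphate straight out. You could easily mistake that for failed rescue.

Expect roughly two to three times wild-type efflux, as much as the knockout or more, even with rescued growth and mostly Golgi fluorescence. To learn whether the fusion complements, add at least two native-promoter lines and check their transcripts against wild type. Those should release normally. Keep your present line as a separate gain-of-function experiment, and image it beside them at identical settings, with an outline stain to help reveal the faint surface pool.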